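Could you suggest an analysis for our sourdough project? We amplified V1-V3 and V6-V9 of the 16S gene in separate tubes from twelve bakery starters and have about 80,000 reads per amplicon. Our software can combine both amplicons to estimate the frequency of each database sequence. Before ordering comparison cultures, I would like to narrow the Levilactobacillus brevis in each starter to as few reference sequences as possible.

Reconstruct each starter three times with identical settings: V1-V3 alone, V6-V9 alone and both together. Combining helps on average, but the software fits read counts, so uneven PCR yields and sequencing errors can recruit extra references. One region may therefore resolve your species better.

In each run, collect all L. brevis groups, split each group's frequency equally among its members, and normalize within the species to get proportions p. Report all three effective candidate numbers, exp(−Σ p ln p). Take the lowest-scoring list provisionally, and check it against both regions' reads before ordering.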